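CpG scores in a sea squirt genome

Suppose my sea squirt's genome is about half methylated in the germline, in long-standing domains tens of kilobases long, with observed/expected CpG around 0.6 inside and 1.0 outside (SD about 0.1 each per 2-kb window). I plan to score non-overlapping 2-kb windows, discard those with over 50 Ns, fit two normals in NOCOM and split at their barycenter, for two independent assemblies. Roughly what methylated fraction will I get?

The score reflects historical germline methylation, because methylated CpGs are gradually lost through deamination. Since these domains are long-standing, that record should match their methylation state. The two populations have means of 0.6 and 1.0 and similar weights, so their barycenter lies near 0.8. Being four standard deviations apart, they should be readily resolved by the fit.

The first question is whether classification errors really cancel. The cutoff is two standard deviations from each mean, so about 2.3% of methylated windows will be called unmethylated, and about 2.3% of unmethylated windows will be called methylated. With equal spreads and equal abundance, those exchanges balance. Windows straddling domain boundaries also have intermediate scores, but for domains of roughly 20 to 50 kb they make up only about 4 to 10% of windows and fall on either side about equally. Modest skew or unequal spreads would move the estimate by only a few percentage points.

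The second question is whether the scored windows represent the genome. Both assemblies could omit similar repeats, and the N filter could preferentially remove one class, so agreement between assemblies would not cancel that bias. It would need to be substantial, however. Even losing a tenth of the genome entirely from one class would shift the result only to about 44% or 56%, and nothing given suggests so selective a loss. Retained windows contain at most 2.5% Ns, which has little effect on their scores.

The expected result is therefore about 50% methylated in each assembly, probably within a few percentage points, with fitted peaks near 0.6 and 1.0 and a split near 0.8. This is the fraction of analysed sequence lying in methylated domains, and here it should be a good estimate for the genome.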